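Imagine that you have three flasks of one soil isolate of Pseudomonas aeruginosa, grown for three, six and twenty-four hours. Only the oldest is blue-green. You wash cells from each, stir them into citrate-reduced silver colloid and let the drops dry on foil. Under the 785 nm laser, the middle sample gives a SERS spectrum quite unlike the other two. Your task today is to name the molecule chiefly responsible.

Most of you would reach for a purine table, reasoning that any pigment went away with the washes, and that the greenest flask would show it best anyway. But consider what happens on the foil. Most cells die as the drop dries, and they apparently spill their contents beside the silver. You see what they were carrying at harvest, whereas the flask shows what has accumulated outside them. Pyocyanin can thus rule the six-hour spectrum and barely register at twenty-four.

To test this, put pyocyanin on the same colloid, alongside guanine, adenine and uracil. Look for its bands near 1350, 1560 and 1600 cm⁻¹, and demand agreement across the spectrum. Repeat all three harvests on three days, each at optical density 0.3, so that crowding cannot imitate an age effect. Then examine sterile medium, the filtered last wash, and liquid from cells mixed with silver but kept wet. If only dried cells give the bands, release is supported.

Remember that the intracellular source is an inference, and that another strain may behave differently.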